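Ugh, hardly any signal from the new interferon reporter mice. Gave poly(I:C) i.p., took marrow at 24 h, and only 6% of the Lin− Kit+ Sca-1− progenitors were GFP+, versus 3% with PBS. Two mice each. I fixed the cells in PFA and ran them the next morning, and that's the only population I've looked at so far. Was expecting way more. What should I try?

Your responders have probably left the gate. Interferon strongly induces Sca-1, so responding progenitors appear Sca-1+. Reanalyze all Lin− Kit+ cells, plotting GFP against Sca-1, and check total marrow too.

- If GFP is in the Sca-1+ cells, the reporter works. Drop Sca-1 from your gating and use CD150, CD48, CD34 and CD16/32.
- If Sca-1 rose without GFP, suspect fixation loss or timing. Compare fresh and fixed aliquots at 8 and 24 hours.
- If neither rose, suspect the poly(I:C) or injection. Try fresh high molecular weight material at 5 to 10 mg/kg, with three or four mice per group.

Before injecting more mice, culture marrow overnight with 1,000 U/mL mouse IFN-β and run it live. Ifit1 induction without GFP points to the reporter, so recheck genotypes.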